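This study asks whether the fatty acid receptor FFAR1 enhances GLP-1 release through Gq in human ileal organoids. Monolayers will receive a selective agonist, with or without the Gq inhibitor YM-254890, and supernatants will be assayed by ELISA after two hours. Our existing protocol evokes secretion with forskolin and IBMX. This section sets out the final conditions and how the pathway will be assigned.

We will first test each candidate stimulus with and without YM-254890, omitting agonist, and adopt one that the inhibitor spares. The leading candidate is 300 nM phorbol 12-myristate 13-acetate (PMA), which activates protein kinase C downstream of Gq. The reserve is 50 mM KCl.

Our existing protocol is doubtful because, in GLUTag cells, YM itself reduces forskolin/IBMX-evoked secretion, even at 100 nM, while sparing the PMA response. Such a reduction could make intact FFAR1 signaling appear blocked. That evidence covers one mouse line, so organoids need their own pilot.

We will use the lowest YM concentration that nearly abolishes agonist-evoked calcium flux, and confirm that the agonist still enhances release under the chosen stimulus. The endpoint, calculated separately for vehicle and YM, is 100 × (secretion with stimulus and agonist / secretion with stimulus alone − 1).

A smaller effect under YM across independent experiments will support Gq involvement. If raw stimulus-only secretion falls heavily, we will report the test as inconclusive, since normalization cannot fully correct that loss.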